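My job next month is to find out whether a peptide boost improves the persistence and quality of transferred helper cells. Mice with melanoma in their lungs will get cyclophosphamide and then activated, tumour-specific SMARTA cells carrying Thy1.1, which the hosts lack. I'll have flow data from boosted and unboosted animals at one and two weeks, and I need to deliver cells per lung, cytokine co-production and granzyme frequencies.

All three numbers depend on whom I count as a donor. My habit is to draw CD4 first, but in this model a large share of donors are CD4-negative by one week. They are less often IFN-γ/TNF-α or IFN-γ/IL-2 double producers then, and more often granzyme-positive a week later. My habit would give me too few cells, looking too polyfunctional and too poorly armed. I can't assume that the error would be equal in both groups, either.

So I'll gate live Thy1.1-positive cells directly, against mice with no transfer, and look at CD4 afterwards. Unstimulated wells will give the split for each harvest. That also rules out CD4 beads for cleaning up the lungs.

I need a record of purity and CD4 on infusion day, plus spleen with and without enzymes in case digestion clips CD4. I'll confirm that the negatives are peptide-responsive TCRβ-positive cells without other lineage markers, and look for CD4 inside them.

I'll judge the boost on total donors and show the two subsets underneath.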